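Can an enzyme's best substrate look like its worst? It can when yeast membranes are used to transfer ricinoleate, a fatty acid, onto coenzyme A. Other enzymes in the membranes cleave the product during the incubation, leaving only traces to measure. Any crude biological preparation may do something similar, because it brings along activities that continue for as long as the experiment does.

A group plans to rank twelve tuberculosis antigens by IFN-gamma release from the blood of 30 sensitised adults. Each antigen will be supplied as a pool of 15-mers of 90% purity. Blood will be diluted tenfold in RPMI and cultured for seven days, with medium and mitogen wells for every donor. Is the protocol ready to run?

Whole blood is the crude preparation in this case, its proteases are the accompanying activity, and the peptides are their probable target. The difference is that an input is lost, so no search for breakdown products will restore the result. T cells deprived of antigen partway through the week may release little IFN-gamma, and useful candidates could be rejected while the mitogen wells look perfect.

The protocol therefore needs revision. Peptide pools suit overnight assays, but can fail in long whole blood cultures. Obtain all twelve candidates as recombinant proteins and use 5 µg/mL, with endotoxin below about 0.1 EU/mL. Add a known antigen and an irrelevant protein produced by the same method. Because the evidence is preliminary and laboratories disagree, pilot the known antigen as both peptides and protein, overnight and for a week, in sensitised and unexposed donors. If proteins are unobtainable, move the whole screen to overnight ELISpot.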